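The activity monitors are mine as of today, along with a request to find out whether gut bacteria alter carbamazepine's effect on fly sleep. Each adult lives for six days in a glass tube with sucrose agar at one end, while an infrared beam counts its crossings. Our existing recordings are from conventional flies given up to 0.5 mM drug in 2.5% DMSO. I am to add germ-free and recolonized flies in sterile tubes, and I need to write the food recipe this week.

These tubes are still a feeding assay, with six days of DMSO in the only food available. Conventional flies may cope with 2.5%, but it can kill germ-free adults in that time. A dying fly also stops crossing the beam, which the software may call sleep. If I copied the recipe and added solvent-free tubes, I would learn why the run had failed and still have no drug response to analyze.

I will therefore write the recipe for 0.25%. Dividing 0.5 mM by 0.0025 gives a 200 mM top stock, at 25 µL per 10 mL of agar. It must be fully dissolved before I sterile filter it. Failing that, my options are a lower top dose, drug dispersed straight into the food, or another validated carrier. I would raise the DMSO only after trying the higher level on germ-free flies.

Before using any drug, I will record germ-free flies for six days on sucrose agar with and without vehicle. The case for 0.25% rests on survival in a single strain and says nothing about sleep, so I will check both deaths and activity. Males and females get separate summaries because their chemical sensitivities can differ.

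The main run will hold DMSO constant in all drug and vehicle tubes, which means recording conventional flies again. I must reserve channels for vehicle and solvent-free tubes in all three microbial conditions. It is tempting to skip these for the recolonized flies, but they can be even more vulnerable than germ-free ones.

When the files arrive, I will compare each pair of controls before opening the drug results. Any vehicle penalty means less solvent and another run. If the pairs match, I will calculate the sleep change from each condition's own vehicle, with deaths reported separately, and compare those changes.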